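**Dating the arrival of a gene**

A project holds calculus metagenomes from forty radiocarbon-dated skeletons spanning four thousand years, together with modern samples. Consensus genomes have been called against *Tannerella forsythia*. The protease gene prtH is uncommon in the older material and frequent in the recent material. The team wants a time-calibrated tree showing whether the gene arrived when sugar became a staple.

This date is meaningful only if the tips belong to one species. Old calculus frequently contains *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* but lacks prtH and forsylisin. True *T. forsythia* already carried both in ancient times. A clock fitted to the pooled genomes could therefore date an acquisition that never happened.

Settle the identity of the tips first. Build de novo assemblies sample by sample, retaining bins with at least 50% completeness and less than 10% contamination. Cluster them at 95% average nucleotide identity with cultured and metagenomic *Tannerella* genomes of all ages, and verify the clusters on marker gene trees. Then remap against all cluster representatives at once, set mixtures aside, and prepare separate alignments.

Now recount prtH by period within *T. forsythia*, checking each absence against the reads. Never sort the samples by prtH itself, which would make the argument circular. If the increase disappears, report a change in the species sampled. If it persists, look for the gene in relatives from other hosts and test for temporal signal before dating anything.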